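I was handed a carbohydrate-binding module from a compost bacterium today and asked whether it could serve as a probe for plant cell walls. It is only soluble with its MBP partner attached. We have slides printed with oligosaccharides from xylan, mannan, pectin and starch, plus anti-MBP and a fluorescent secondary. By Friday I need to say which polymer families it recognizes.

A spot glows whenever either half of the fusion sticks, so MBP will light up starch fragments unaided. I could add 10 mM maltose, but maltotriose and longer spots can survive that, despite the 10,000-fold excess over its Kd. I'd then wrongly call the probe starch-reactive.

I'll compete with maltotriose, which MBP holds about sixfold tighter, using 10 mM while binding and 1 mM throughout washing. These amounts aren't optimized, so I'll test free MBP with and without it. Ruling out true starch recognition will require another tag.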